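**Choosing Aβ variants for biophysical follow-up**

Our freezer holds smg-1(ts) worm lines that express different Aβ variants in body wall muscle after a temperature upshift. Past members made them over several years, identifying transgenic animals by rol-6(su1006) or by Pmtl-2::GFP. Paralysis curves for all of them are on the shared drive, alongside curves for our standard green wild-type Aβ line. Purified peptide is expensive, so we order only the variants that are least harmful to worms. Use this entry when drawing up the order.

1. Sort the lines by marker before ranking anything. Despite their awkward movement, Rollers paralyze later than GFP lines with the same construct. A single ranking by paralysis time could spend the budget on variants whose only advantage is rol-6.
2. Assign each line a wild-type Aβ reference with its own marker and smg-1 background. Obtain a Roller reference if necessary. Rollers lacking Aβ cannot supply a baseline for Aβ-induced paralysis.
3. Reassay any line that was never run beside its proper reference. Pilot each marker first, since GFP lines may start paralyzing before a Roller schedule begins. Use three populations per genotype, totaling over 100 worms, in at least three runs.
4. Rank by T50(variant) minus T50(matched reference) within each run, where T50 is the time to 50% paralysis. Do not substitute a fixed Roller correction. The evidence covers only a few strains, and the size may differ in ours.
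5. Immunoblot the leading candidates about 24 hours after upshift before ordering, because low total Aβ also delays paralysis.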